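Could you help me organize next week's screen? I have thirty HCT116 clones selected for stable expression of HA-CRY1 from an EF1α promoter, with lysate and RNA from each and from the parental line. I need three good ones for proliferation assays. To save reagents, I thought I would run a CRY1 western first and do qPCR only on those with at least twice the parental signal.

Your protein represses its own gene and those of its stabilizing PER partners. Total CRY1 can therefore end up below parental in a functioning clone, even with tenfold more mRNA. How often this happens is unknown, so use no abundance cutoff, even as a first pass.

Blot for HA instead, and take every clone with full-length protein, faint ones included, to DBP qPCR. Compute 2^(−ΔΔCt) against parental cells, avoiding glycolytic references such as GAPDH. Choose three independent clones with repeatable repression beyond control variation, whatever their total CRY1.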